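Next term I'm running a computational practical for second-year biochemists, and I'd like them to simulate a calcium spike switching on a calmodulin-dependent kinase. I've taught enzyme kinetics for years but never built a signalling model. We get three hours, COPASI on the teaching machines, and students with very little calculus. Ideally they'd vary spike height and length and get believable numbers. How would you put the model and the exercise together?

I'd give them a working file with three reversible mass action reactions and let COPASI handle the calculus. Calmodulin binds two calcium ions, then two more, then the kinase. That final complex is your active enzyme.

Use µM and seconds, with 10 µM calmodulin and 1 µM kinase. Reasonable teaching values for the forward and reverse constants are 2 and 10 for the first pair, 5 and 500 for the second, and 30 and 2 for kinase binding. These give calcium affinities of about 2 and 10 µM and a CaMKII-like calmodulin affinity near 70 nM.

Make calcium a fixed species at 0.1 µM, with one event raising it at 1 s and another restoring it. Put height and duration in global quantities with sliders, and simulate ten seconds at 1 ms intervals.

Spend 30 minutes on the scheme and sketched predictions, 30 on a single spike, and an hour varying height (0.5 to 10 µM) and length (10 ms to 2 s). Then allow 40 minutes to test whether spikes of equal area give equal activation, and 20 for discussion. They should find a sigmoidal dependence on height and activity that outlasts the spike.

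Run it on a teaching machine beforehand, and check that both calcium steps use calcium squared. Quick finishers can add a second spike to discover summation.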